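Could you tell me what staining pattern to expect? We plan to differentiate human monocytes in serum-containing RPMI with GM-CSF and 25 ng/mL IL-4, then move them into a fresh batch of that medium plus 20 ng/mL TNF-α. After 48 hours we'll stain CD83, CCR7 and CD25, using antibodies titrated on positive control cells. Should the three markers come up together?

CCR7 is notoriously awkward to stain, but your titrations should have dealt with that.

I'm more interested in your using one base recipe for two developmental steps. A cue that establishes a cell type can suppress parts of its next programme, so markers that normally travel together may separate.

With IL-4 present during TNF-α treatment, the particular result is a shift toward CD83-positive cells lacking both CCR7 and CD25. Expect CCR7 to be two- to threefold lower than it could be. Judging by CD83, you might accept cells that migrate and stimulate T cells less well.

Leave IL-4 out of the second medium, and wash the cells two or three times in abundant cytokine-free RPMI first, since carrying over even 1 ng/mL costs CCR7. Use only 1000 U/mL GM-CSF with your TNF-α. Roughly half the cells may then coexpress CCR7 and CD25, though you should check each donor initially against a portion that keeps its IL-4.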